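By the third mood-inducing film clip, volunteers still report the intended feeling. Its influence on the choices they then make, however, may have largely gone. Nobody knows why, but the first block of choices clearly overstates what later blocks will show.

Similarly, a drug that neutralises acidic cell compartments can strongly suppress a virus when introduced during rapid replication, yet spare the final yield when present all along. The cells possibly compensate. In each case, keeping up a treatment fails to keep up its effect.

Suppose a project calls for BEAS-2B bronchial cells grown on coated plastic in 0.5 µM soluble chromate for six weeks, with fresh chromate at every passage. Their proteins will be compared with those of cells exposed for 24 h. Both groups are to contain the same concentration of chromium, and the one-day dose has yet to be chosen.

This design also pairs a sustained treatment with a new one, and the sustained effect may be smaller than expected. Redosing resembles replaying the clip or leaving the drug in, with chromium content as the outcome that may slip. Assuming a build-up could therefore overload the one-day group.

In passaged A549 cells, chromium can stabilise near one third of its 24 h value, for unknown reasons. For BEAS-2B this is only a suspicion, to be settled as follows.

1. Pilot the chronic exposure for two weeks, measuring weekly at a fixed density, medium volume and time since dosing.
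2. Divide chromium amount by total cell volume, and subtract untreated background.
3. At that density, test 24 h doses extending well below the chronic dose, such as 0.05 to 1 µM.
4. Interpolate the match, and recheck it in sister cultures at week six.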